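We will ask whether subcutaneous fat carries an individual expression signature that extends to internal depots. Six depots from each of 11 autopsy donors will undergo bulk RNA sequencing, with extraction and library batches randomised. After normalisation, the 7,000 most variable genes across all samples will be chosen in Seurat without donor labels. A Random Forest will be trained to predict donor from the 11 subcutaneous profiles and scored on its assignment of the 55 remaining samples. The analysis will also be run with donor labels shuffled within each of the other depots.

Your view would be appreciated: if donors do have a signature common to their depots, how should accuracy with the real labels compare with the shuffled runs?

The real and shuffled analyses use the same genes, training profiles and test samples. They differ only in whether each test sample keeps its true donor label. With 11 donors, a shuffled label matches the prediction one time in 11, so the expected score is 5 of 55, or about 9%, with a standard deviation of roughly two samples.

Overfitting deserves consideration, since 7,000 genes offer countless ways to separate 11 training profiles. However, a chance pattern in subcutaneous fat has no reason to identify the same donor in another depot. Fitting noise would lower test accuracy towards chance, rather than inflate it. Choosing genes across all samples does not change this, because the selection uses no donor labels and applies equally to the shuffled runs.

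The training and test samples also differ in depot, and that shift could push many samples from one depot towards the same donor. Together with having only one training example per donor, this will probably cost accuracy. It cannot create a false advantage, because shuffling within depots preserves the same bias. To erase a real advantage, it would have to overwhelm nearly all the shared markers, which is unlikely when these include stable features such as sex-linked and strongly genotype-dependent expression.

One thing that does not cancel is the terminal and postmortem history shared by a donor's samples. Randomised batches do not remove it, and it could contribute appreciably to recognition. This limits claims about the signature's origin, but does not change the predicted comparison.

If donors have a signature common to their depots, accuracy with the real labels should clearly exceed the shuffled runs, which will centre on 9%. Roughly 11 or more correct assignments, or 20%, would lie beyond nearly all shuffles, and a strong signature should score well above that.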